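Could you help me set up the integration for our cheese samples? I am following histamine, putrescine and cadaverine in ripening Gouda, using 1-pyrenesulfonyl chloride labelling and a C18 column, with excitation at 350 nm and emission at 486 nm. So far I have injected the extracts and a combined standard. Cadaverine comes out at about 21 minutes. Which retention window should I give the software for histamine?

Inject labelled histamine by itself at several concentrations, with a reagent blank, before setting any windows. You may need three. Your other amines give one peak each, but histamine can give three far apart, all doubly labelled and all emitting as excimers. Search the entire run and keep each excimer peak that tracks concentration. Look closely just after cadaverine, and alter the gradient until that pair's resolution reaches 1.5, or cadaverine may read high. Then add up histamine's areas in both standards and cheese, since one window loses signal and misleads if the proportions shift.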